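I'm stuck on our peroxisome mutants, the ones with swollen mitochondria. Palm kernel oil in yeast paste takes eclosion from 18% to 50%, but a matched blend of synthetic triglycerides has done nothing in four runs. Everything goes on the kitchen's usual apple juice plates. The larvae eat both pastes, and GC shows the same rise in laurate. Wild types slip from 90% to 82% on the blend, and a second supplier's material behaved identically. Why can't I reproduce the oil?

My best bet is that preservative in the plates is masking the blend's benefit. Apple juice agar usually contains Nipagin (Tegosept), which can harm mitochondria. Delivery and supplier look unlikely, and the wild-type dip suggests that the blend has a small toxic cost. Together, the two burdens could erase a rescue in mutants even while the oil works on the same plates. That mechanism is unproven, but the test is cheap.

Ask for the recipe, then run plain paste, oil and blend on fresh plates with and without preservative, in mutants and wild types. Start with five plates of 25 first instars per condition, keeping the dose unchanged, matching the ethanol, changing plates daily and noting any mould. If the blend beats plain paste only without preservative, leave it out, and see how close the blend comes to the oil. If removal helps every group equally, look elsewhere.

The next candidate is a missing minor component, such as tocotrienols, tocopherols or sterols, which your fatty acid GC would miss. Test alumina-stripped oil alongside the blend plus the oil's unsaponifiable fraction. If stripping removes the rescue and adding back restores it, test that fraction alone and then its components.

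If stripped oil still works, look at triglyceride structure. Palm kernel oil contains mixed-chain molecules, whereas trilaurin and trimyristin are solid well above rearing temperature. That alone does not mean poor uptake, but equal laurate does not guarantee equal delivery of everything else. Recheck your GC traces for myristate and oleate, and try an interesterified blend. Failing that, use the stripped oil as your reference and fractionate it further.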